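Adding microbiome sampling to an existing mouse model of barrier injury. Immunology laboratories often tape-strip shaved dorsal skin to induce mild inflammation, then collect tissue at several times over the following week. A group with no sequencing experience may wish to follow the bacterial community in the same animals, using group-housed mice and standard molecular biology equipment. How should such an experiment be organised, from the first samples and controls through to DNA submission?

Build the experiment around cages, because cage mates share microbes and are not independent replicates. I would start with four to six cages per group, comparing stripped mice with shaved controls and spreading harvest times across cages. First, agree on a low-biomass protocol with your sequencing core and pilot a few swabs, since mouse skin yields little bacterial DNA.

Clip the hair 24 to 48 hours ahead. Swab before stripping, immediately afterwards, and on days 1, 3 and 7, always before tissue collection. Rub a fixed area of about 2 square centimetres for 30 seconds with a flocked swab moistened in sterile saline, then freeze it at minus 80°C. Change gloves between animals and standardise bedding changes. Females are easier, as fight wounds confound results.

Include an air swab at every session, a blank in every extraction batch, and a diluted commercial mock community. Extract with one lot of a bead-beating kit, away from PCR products, randomising groups across batches and eluting in 30 to 50 µL.

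Check yields by 16S qPCR, since usable samples may be undetectable by Qubit. If pilot swabs resemble blanks, enlarge the area or try biopsies, which capture follicular bacteria but add host DNA.

Submit frozen DNA and all controls for V1 to V3 sequencing, which resolves staphylococci better than V4. Request paired 300-base reads, about 30,000 per sample, and keep half of each extract in reserve.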